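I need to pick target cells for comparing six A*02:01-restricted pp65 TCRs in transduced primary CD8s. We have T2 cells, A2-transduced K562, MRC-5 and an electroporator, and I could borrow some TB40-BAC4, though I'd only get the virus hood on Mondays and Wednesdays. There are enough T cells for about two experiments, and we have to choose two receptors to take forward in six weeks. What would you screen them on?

I'd choose on A2-K562 electroporated with graded amounts of full-length pp65 mRNA, with a T2 peptide titration alongside in both experiments. T2s rank sensitivity, while the K562 test processed antigen, although they can give NK-like background.

MRC-5 are naturally A*02:01-positive, but infecting on Monday and adding T cells on Wednesday could leave all six receptors at background, even with IFN-gamma pretreatment. TB40-BAC4 lacks US2 to US6, but it supplies less pp65 than AD169, and its remaining US11 appears sufficient to suppress A2 presentation. Results vary between labs, as do timing, dose and T cells, so check your system before relying on it.

Use week one to check pp65 expression after electroporation, and infection by IE-1 staining, without spending T cells. Test all six receptors in weeks two and four, leaving time for a slip.

Add T cells at 1:1 for five hours with anti-CD107a, monensin and brefeldin A, then fix and stain for IFN-gamma. Include mock and peptide-pulsed targets and untransduced T cells. Titrate peptide on T2s in tenfold steps from 1 µM to 1 pM. Gate on transduced cells so that transduction efficiency doesn't pick your winner, and watch the untransduced control for endogenous CMV responses.

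Include a small virus pilot in the first experiment, with the same controls. Seed MRC-5 on Friday, infect on Monday at MOIs of about 0.5 and 3, add T cells at infection and collect supernatants for IFN-gamma on Wednesday. If that works, repeat it and favour receptors that see infected cells. Otherwise, take the two that respond best to low mRNA doses with clean mock wells, using EC50 to break ties.

Confirm the finalists later on a clinical-like virus with US2 to US11 intact.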